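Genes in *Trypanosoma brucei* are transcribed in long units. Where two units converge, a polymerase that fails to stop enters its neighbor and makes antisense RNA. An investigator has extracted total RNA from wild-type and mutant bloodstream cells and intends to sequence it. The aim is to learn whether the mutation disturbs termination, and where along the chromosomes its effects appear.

Start with what gets counted. Antisense coverage sums all the opposite-strand molecules that a preparation captures. Suppose a mutation multiplies a fraction f of them by k, leaving the rest unchanged. The observed ratio is (1 − f) + fk, or 1 + f(k − 1).

The preparation sets f. Removing rRNA retains 10–100 times more wild-type antisense than selecting poly(A) RNA. Imagine a species that forms half the local poly(A) antisense but only 1% of the depleted antisense. A sevenfold rise appears as fourfold in the first library and 1.06-fold in the second, however deeply you sequence. Such dilution probably explains why depletion misses the peaks caused by base J loss.

Selection, however, cannot report RNA that it fails to capture. H4v loss roughly doubles antisense across whole units in depleted libraries while hardly affecting poly(A) libraries. Neither preparation substitutes for the other, which leads to this procedure:

1. Divide at least three RNA replicates per strain between stranded oligo(dT) libraries and stranded, random-primed, rRNA-depleted libraries.
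2. Count each strand in 5 kb windows at 1 kb steps, widening sparse windows. Define antisense by unit direction. Head-to-tail readthrough will count as sense.
3. Calculate reads per million mapped, then mutant over wild type within each preparation. Total antisense is an unsuitable denominator because it rises with a uniform effect.
4. Plot the ratios against unit boundaries, assessing local peaks and broad increases separately.
5. Verify stable sense coverage and compare the two wild-type baselines. Where possible, include a J-null control for selection and an H4v knockout for depletion.
6. Label each finding with its RNA fraction, and examine both before calling termination normal.

The magnitudes rest on limited evidence, so use step 5 to check them. Both libraries measure accumulated RNA, and separating readthrough from altered processing or stability requires nascent RNA.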